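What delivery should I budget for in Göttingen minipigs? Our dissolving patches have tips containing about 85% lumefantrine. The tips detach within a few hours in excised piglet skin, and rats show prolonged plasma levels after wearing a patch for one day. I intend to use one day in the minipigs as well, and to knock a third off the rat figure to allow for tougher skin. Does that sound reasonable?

You could end up delivering almost nothing. Tips containing that much poorly soluble drug can take days to dissolve in a living minipig, however well they behave in rats or wet excised skin. Anything still attached leaves with the backing.

Pilot one, two and three days of wear on the minipigs themselves. Check the used patches for tips and leftover drug, and measure plasma before and after removal. Adopt the shortest tolerated duration that gives vanished tips, a stable residue and continuing exposure. Two days is a starting guess with little evidence behind it.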